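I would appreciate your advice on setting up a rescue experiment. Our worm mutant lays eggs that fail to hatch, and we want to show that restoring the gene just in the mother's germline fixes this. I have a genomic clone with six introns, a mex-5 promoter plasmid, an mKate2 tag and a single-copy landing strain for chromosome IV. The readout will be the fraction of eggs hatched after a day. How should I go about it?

Build the line, but inspect its intestine before interpreting hatching. With rme-2, a similar construct can give gut signal despite the germline promoter, so check whether yours does.

Photograph whole transgenic mothers alongside untagged adults of matching age, using the same settings in red and green. Away from the gonad, a clear gut excess in red alone indicates tag rather than autofluorescence. If you see it, first try cDNA with synthetic introns at that landing site, then repeat the imaging and hatch counts. Credit the germline when hatching recovers without the gut signal.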